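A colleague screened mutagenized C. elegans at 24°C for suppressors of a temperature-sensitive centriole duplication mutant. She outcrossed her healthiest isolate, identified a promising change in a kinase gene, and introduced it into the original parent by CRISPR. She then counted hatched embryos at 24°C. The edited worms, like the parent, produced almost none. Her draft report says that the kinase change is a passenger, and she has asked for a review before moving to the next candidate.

The rejection is premature. Even an outcrossed isolate can retain helper variants, and without them a real suppressor may leave embryos just short of surviving at 24°C. Half a degree can expose its effect. She should cool the parent in 0.5°C steps until survivors appear, then compare parent, isolate and edited lines at every step, scoring the fraction hatched per mother. Rescue only at milder temperatures indicates partial suppression. She should also revert the change in the isolate, and reject it only if reversion does nothing and recreation fails even near the parent's threshold.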